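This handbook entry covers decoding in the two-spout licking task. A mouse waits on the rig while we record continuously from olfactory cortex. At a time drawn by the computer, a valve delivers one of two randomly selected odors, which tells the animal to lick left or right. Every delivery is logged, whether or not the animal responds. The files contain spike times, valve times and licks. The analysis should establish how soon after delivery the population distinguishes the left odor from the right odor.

Aligned decoding can mislead when it looks backward from an action the animal timed itself. That selection omits similar states that led to nothing, and slow activity can then produce an early rise with no forecasting value. Here the computer sets the time and the odor, and the question concerns activity after the stimulus. Use ordinary stimulus-aligned decoding.

1. Align every trial to valve opening and correct for the measured odor travel time. Otherwise, delay in the tubing will be counted as neural latency.

2. Label trials by the odor delivered, and keep errors and trials without licks. This prevents the animal's behavior from determining which activity enters the analysis.

3. Count spikes in short windows, timestamp each at its end, and use only causal smoothing. A centered window would move later information earlier.

4. Train a classifier at each time point and test it on held-out blocks of trials. Fit scaling and neuron selection within the training blocks so that the test data remain unseen.

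5. Permute odor labels, repeat the analysis, and correct for testing many time points, for example with the maximum accuracy across time from each permutation. This null is appropriate because the odors were randomly assigned.

6. Inspect the period before delivery. Accuracy should be at chance there, since the mouse cannot know the next odor. Anything reliably higher calls for a check on filtering, leakage or the randomization.

7. Report the first significant time, with an interval obtained by resampling animals or sessions. Detection depends on trial and neuron counts, so match these when comparing conditions.

Read the result as the time by which odor information is detectable in the recorded population. There is no need to sample the waiting periods or simulate spontaneous events to support that conclusion.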